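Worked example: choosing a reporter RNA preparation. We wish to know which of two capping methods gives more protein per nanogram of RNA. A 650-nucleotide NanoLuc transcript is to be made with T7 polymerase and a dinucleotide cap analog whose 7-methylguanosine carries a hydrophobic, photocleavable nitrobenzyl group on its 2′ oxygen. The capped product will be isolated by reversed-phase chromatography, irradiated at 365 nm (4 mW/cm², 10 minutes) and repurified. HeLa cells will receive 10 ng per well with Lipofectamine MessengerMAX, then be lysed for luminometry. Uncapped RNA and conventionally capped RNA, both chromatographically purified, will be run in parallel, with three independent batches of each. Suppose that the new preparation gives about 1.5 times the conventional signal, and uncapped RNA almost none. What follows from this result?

The luminometer responds to active NanoLuc, so I am measuring protein accumulated from the delivered RNA. Neither the RNA nor the cleaved tag produces that light, and the nearly dark uncapped control tells me that expression depends on the cap. If the new method offered no benefit, equal masses should give about equal signals.

Could leftover tag mislead me? A bulky group on the cap's ribose might hinder recognition by the translation machinery. However, the irradiation delivers 2.4 J/cm², a reasonable dose for nitrobenzyl cleavage, and the hydrophobicity that allowed the first separation also lets repurification remove uncleaved RNA. Cleavage restores an ordinary 2′ hydroxyl. Any remaining tag would lower the new preparation's signal, so it could make me underestimate the advantage but would not create it.

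I also wonder whether the gain simply reflects more usable molecules. Ordinary chromatography barely separates capped from uncapped RNA of this length, whereas the tag does, and blocking the 2′ position also favors correct cap orientation. If roughly two thirds of the conventional RNA were functionally capped, that alone would give a 1.5-fold difference. But my question concerns protein per nanogram, so this would be a legitimate benefit of the method.

I conclude that the photocleavable-tag method gives about 50% more reporter protein per nanogram in HeLa cells under these conditions, and I would choose it on that criterion. A higher fraction of correctly capped RNA is the likeliest explanation. The result does not show that each capped molecule is translated better.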